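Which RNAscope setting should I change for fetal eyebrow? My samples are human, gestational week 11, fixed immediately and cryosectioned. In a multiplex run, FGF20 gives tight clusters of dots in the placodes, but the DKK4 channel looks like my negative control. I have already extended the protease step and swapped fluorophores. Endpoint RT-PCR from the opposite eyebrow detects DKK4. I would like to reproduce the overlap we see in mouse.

Probably none. Unlike mouse placodes, uncultured human ones normally lack visible DKK4, and a few transcripts suffice for your band. FGF20 already shows that you have placodes with intact RNA.

Published support is sparse, so check the probe by inducing its target. Incubate living fetal skin on filters (37°C, about 20 hours) in DMEM with 5% fetal bovine serum, adding either vehicle or 250 ng/mL WNT3A and 500 ng/mL RSPO2. Faint vehicle staining and clearly stronger treated staining let you call your eyebrows below detection. If treated skin stays dark, investigate the probe and stimulation.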